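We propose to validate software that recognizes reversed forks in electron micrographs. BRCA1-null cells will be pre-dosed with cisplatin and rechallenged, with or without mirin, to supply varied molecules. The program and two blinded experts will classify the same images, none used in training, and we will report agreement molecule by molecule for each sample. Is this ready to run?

I paused at the comparison with and without inhibitor, because a drug that affects two routes to one outcome can have both effects assigned to just one. That is a live concern in pre-dosed cells. Mirin protects reversed forks from MRE11, but also lowers the number of detectable gaps and may turn repriming forks toward reversal. Reading the extra reversed forks as a measure of degradation could therefore overstate it.

That mistake requires an inference about why the samples differ, and you make none. Your comparison is between readers of identical images. Mirin may well change how some molecules came to be reversed, but the program and the experts see the same junction whatever its history. I recommend running the study as written and reporting agreement for each sample.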